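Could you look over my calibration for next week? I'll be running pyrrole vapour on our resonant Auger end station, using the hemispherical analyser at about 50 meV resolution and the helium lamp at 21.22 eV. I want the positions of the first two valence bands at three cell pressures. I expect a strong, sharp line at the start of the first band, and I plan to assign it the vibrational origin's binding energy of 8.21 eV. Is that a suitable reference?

Spectra like yours arise when a photon ejects a valence electron directly, leaving the ion in one of several vibrational levels. In pyrrole's first band, that process strongly favours the origin, which gives the sharp line you expect.

The origin can become unidentifiable when pyrrole is instead excited at the carbon K-edge and reaches the same ionic state by resonant Auger decay. That work calls for comparing spectra on and below resonance before choosing a reference. Your 21.22 eV photons fall more than 250 eV short of that edge and cannot create a core-excited state, whatever the end station is normally used for.

At each pressure, let the cell settle and record both bands with the same slits and pass energy. Fit the origin to obtain its measured kinetic energy. It belongs at 21.22 − 8.21 = 13.01 eV, so add 13.01 eV minus the measured value to that spectrum's kinetic energy axis. Include the fitting error and reference precision in your uncertainty, and calibrate on the origin as planned.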